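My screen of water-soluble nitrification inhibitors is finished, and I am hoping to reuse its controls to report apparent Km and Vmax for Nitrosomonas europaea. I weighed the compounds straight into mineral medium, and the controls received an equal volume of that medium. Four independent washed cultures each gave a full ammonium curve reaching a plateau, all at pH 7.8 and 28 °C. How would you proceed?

Go ahead and use them. Screening controls become doubtful when they contain DMSO, which at 0.1% can reduce both constants by about 10% to a third despite normal growth, seemingly more in Nitrosospira multiformis than in your organism. That effect varies between labs and needs a paired check whenever DMSO is used. Your controls received only medium, so they are already solvent-free.

Fit v = Vmax × S/(Km + S) to each culture, and report means with 95% confidence intervals. Include pH, temperature and whether Km denotes total ammonium or free ammonia.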